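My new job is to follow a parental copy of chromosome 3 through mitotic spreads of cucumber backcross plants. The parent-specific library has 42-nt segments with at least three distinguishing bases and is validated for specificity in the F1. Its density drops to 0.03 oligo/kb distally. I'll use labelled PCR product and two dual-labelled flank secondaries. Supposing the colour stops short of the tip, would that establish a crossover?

Cross-hybridization to the other parent is the obvious worry, but the F1 validation deals with that.

What bothers me is reading a boundary from a signal that uses only part of its capacity. A double-stranded molecule has four strand ends, all different, and marking two leaves the remainder silent. Weak regions then slip below detection while strong ones stay visible, creating an edge.

Here both PCR strands bind, half their flanks get no secondary, and the weak region is the tip. I could mistake the place where oligos thin out for a recombination point and overcount crossovers.

I should fill all the flanks before scoring. That means four dual-labelled 33-mers, the two flank sequences and their reverse complements, matched to the primer colour. I'd have expected them to mop each other up, but they improve on two, especially in sparse regions, without any need to make single strands. I'll add 1 µL of a 10 µM premix and 1 µL of probe to the mix, denature the whole 20 µL, and hybridize overnight at 37°C. I'll call a crossover only if the same mix paints that tip in the F1.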